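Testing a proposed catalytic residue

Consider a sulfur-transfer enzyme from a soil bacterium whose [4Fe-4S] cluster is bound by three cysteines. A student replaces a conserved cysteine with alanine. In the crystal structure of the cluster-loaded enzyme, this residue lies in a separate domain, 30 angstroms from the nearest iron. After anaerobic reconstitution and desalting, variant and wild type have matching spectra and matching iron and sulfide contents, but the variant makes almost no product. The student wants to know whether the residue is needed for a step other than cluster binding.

Data like these arise when a substitution leaves a cofactor in place but removes a group needed for turnover. The absorbance near 410 nm reports on the cluster, whereas product formation depends on every step of the reaction.

A normal spectrum after reconstitution needs more caution when the replaced cysteine is a suspected cluster ligand. Excess iron and sulfide may then fill a weakened site and conceal the defect, so that as-purified spectra and double and triple substitutions are needed to assign the ligands. Here the structure places the residue far outside bonding distance, and all three ligands remain. There is no missing ligand for reconstitution to compensate for, and the ordinary comparison of one variant with wild type is appropriate.

First, prepare both proteins again, reconstitute them identically, and desalt them. Confirm at matched concentrations that the spectra and the iron and sulfide contents agree across independent preparations.

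Second, compare folding by circular dichroism and oligomeric state by gel filtration. A damaged domain could abolish activity without affecting the cluster elsewhere in the protein.

Third, measure initial rates with equal amounts of enzyme, under conditions where wild-type product rises linearly with time and enzyme concentration. Subtract a blank without enzyme, and divide the variant's specific activity by that of wild type. If the variant gives too little signal, increase its loading and correct for the amount used. If product remains undetectable, report an upper limit.

Fourth, repeat the assay at higher substrate concentrations to see whether weaker binding accounts for the loss.

If the variant is folded and remains nearly inactive, conclude that the cysteine is important for turnover and dispensable for cluster loading under these conditions. A series of ligand substitutions is unnecessary for that conclusion. A particular chemical role, such as carrying sulfur, would require direct evidence.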